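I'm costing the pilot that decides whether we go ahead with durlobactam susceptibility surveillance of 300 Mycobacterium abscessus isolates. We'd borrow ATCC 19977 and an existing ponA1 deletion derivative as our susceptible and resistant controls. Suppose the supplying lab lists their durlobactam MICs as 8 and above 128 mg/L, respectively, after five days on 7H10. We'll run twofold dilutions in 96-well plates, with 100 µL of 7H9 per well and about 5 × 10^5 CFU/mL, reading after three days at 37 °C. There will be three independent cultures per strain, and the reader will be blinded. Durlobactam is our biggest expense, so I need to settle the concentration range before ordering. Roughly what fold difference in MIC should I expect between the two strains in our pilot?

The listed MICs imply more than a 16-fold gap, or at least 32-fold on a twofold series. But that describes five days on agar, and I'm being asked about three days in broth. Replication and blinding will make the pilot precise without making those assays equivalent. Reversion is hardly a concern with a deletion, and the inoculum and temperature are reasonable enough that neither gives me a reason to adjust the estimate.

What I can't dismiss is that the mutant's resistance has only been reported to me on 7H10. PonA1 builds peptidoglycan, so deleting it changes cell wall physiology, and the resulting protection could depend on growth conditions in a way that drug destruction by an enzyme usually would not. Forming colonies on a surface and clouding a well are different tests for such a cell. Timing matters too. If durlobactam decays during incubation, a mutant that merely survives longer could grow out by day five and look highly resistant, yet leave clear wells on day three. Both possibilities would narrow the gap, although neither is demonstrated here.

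I can't turn either possibility into a fold difference, so I should consider what a lost gap would mean for the 300 isolates. If my assay cannot recognise a known resistant strain, it could report similar isolates as susceptible, and the survey would look reassuring while missing what it was meant to find.

Here I have to rely on an empirical fact that the listed MICs would never have given me. Losing PonA1 raises the durlobactam MIC enormously on agar but barely moves it in 7H9 after three days, and why is still unknown. I'd expect the two strains to differ by twofold at most in the proposed pilot, both reading about 4 to 8 mg/L. Buying higher broth concentrations would not separate them.

I'd cost the pilot as agar dilution on 7H10, read at five days, from 1 to 128 mg/L with drug-free controls. Using 0.5 mL per well, three cultures of each strain need about 0.8 mg, so I'd order 2 mg. That leaves enough to put the same cultures and drug stock through broth once, which will expose the mismatch directly. This behaviour is established only in the type strain background, so I wouldn't assume that every resistant clinical isolate shares it.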